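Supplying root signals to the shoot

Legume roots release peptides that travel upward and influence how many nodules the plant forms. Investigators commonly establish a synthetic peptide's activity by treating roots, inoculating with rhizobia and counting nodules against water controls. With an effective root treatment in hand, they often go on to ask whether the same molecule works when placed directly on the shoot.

A new route requires a new dose curve, because copying the root concentration can reverse the response. In plate-grown Medicago, SymCEP7 works best on roots near 1 µM. On petioles, that dose suppresses and slows nodulation, 100 nM appears inactive, and 10 pM to 10 nM stimulates it. For each peptide, species and growing condition, compare water with every tenfold step between 1 pM and 1 µM. Begin shoot dosing by inoculation and root dosing at least 48 hours beforehand. When shoot treatment disappoints, try less peptide first.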